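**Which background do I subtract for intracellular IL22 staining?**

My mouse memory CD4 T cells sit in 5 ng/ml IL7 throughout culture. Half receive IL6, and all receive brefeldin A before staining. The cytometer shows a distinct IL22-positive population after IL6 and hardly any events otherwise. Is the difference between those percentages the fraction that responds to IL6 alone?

**Best answer**

It may include cells that need IL7 as a second signal. Those stay negative in your control, so background subtraction misses them. This cooperation is known from just one cell line, so check it directly.

Rinse away IL7 and stain four groups: neither cytokine, each separately, and both. Using percentages of live cells, calculate (both − IL7) − (IL6 − neither). A repeatably positive value suggests synergy, and the second bracket answers your question. Use counting beads, viability dye and a positive control to check that withdrawal hasn't simply killed or disabled responders.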